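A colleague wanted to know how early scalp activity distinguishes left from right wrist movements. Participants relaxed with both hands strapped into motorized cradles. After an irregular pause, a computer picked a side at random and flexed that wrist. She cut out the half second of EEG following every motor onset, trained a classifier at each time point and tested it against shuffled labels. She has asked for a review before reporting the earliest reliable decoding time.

The analysis suits this experiment, and she should go ahead.

A reviewer seeing left and right movements with a decoding onset should ask who determined when each movement happened. When people move at moments of their own choosing, looking backward from the movement keeps only the occasions when a brain state ended in action. Slow activity can then yield a long rise in accuracy without forecasting anything, and the apparent lead reflects its relaxation time. Such work needs windows sampled throughout the wait, and its aligned curves need a null with matching dynamics, which shuffling does not supply.

Here a computer chose both the moment and the side, and she analyzed what followed. The movement is a sensory stimulus. Brain state had no part in deciding which moments became epochs, so there is no need for that extra analysis.

She can finish with the ordinary steps.

1. Verify the event markers against the cradle's position sensor, since a mechanical delay would shift the latency.
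2. Apply the same artifact criteria to both sides, and check that electrical pickup from the motors does not reveal which one ran.
3. Use causal filters and note their delay, so that later responses are not smeared toward time zero.
4. Keep the epochs aligned to movement onset. Fit the scaling and classifier on training blocks, then score each time point on held-out blocks.
5. Shuffle side labels within blocks and rerun the analysis many times, saving the highest accuracy across time from each run. Use the 95th percentile of those maxima as the threshold. Random assignment of side justifies this test.
6. Report the first crossing, together with its uncertainty.

She can describe that latency as the time by which EEG detectably distinguishes which wrist was moved. It depends partly on noise and the amount of data, so the underlying response may begin somewhat earlier.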